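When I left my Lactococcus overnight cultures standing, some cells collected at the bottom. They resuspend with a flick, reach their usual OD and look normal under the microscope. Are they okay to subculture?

Yes, go ahead and subculture them. Lactococcus is non-motile, so it normally settles in a standing culture, and easy resuspension, the usual OD and normal morphology all point to healthy cells.

Mix the tube just before taking your inoculum or an OD reading so that you get a representative sample. Then transfer as usual, typically 1 to 2% into fresh medium at 30 °C without shaking. If you aren't ready yet, put the cultures in the fridge for the day, since sitting warm in their own acid can lengthen the next lag phase.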